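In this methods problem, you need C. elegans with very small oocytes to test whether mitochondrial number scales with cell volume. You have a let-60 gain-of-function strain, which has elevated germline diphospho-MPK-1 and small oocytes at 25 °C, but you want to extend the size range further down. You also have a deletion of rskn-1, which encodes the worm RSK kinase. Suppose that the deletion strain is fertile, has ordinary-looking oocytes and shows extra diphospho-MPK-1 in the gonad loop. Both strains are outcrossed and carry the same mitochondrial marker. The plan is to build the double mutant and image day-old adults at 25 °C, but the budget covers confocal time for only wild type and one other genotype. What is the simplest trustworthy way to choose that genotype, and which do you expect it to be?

The tempting choice is the double mutant: both mutations raise diphospho-MPK-1, so together they might shrink oocytes further. But I need the stain to mean the same thing in both strains, and the deletion has extra signal with ordinary-looking oocytes.

Background and marker differences are unlikely explanations, since both strains are outcrossed and share the marker. The deletion's fertility also argues against a generally failing germline. Its extra signal might simply be too weak, or in the wrong place, to affect growth, in which case it could still enhance let-60.

However, the mutations act at different levels. LET-60 drives MPK-1 from upstream with its effectors intact, whereas RSK is itself an ERK substrate that can both carry the signal onward and feed back negatively. Removing it could raise diphospho-MPK-1 while weakening the very output that makes oocytes small. That would explain both observations in the deletion strain, and the double could then stain more strongly yet have larger oocytes than let-60 alone. This is an inference, but it means that staining cannot choose my genotype.

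Oocyte size itself can, and measuring it needs no confocal time. I would build the double and compare it with let-60 alone and wild type on an ordinary DIC microscope, using day-old adults grown together at 25 °C. I would estimate volume from length and width in about fifteen animals each, scoring blind and at matched oocyte positions. The double would earn the confocal slot only if its intact oocytes were clearly smaller.

I expect to end up imaging wild type and the let-60 single mutant, because losing rskn-1 seems more likely to suppress the small-oocyte phenotype, or leave it unchanged, than to enhance it. My confidence is moderate, so the size measurement gets the final say.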